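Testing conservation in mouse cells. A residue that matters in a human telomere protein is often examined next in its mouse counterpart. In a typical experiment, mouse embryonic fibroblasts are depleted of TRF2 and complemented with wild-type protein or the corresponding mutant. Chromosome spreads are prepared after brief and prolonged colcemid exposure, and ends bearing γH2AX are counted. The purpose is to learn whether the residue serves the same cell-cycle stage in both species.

Similar spreads in two species can conceal different defects. A focus seen after 2 h of arrest may have been carried into mitosis or formed there. The second possibility is usually dismissed because mitotic deprotection takes some four hours, yet a single change in TRF2 can apparently bring it forward. This inference rests on fixed human fibroblasts expressing ectopic protein, and not every human phenotype recurs in mouse cells.

Each mouse allele therefore requires three preparations: untreated interphase nuclei, and spreads after 2 h and 24 h of 100 ng/mL colcemid. Within each preparation and biological replicate, the wild-type rescue mean is subtracted from the mutant mean. Undepleted and vector-only cells establish that the nuclear assay detects TRF2 loss and its rescue.

The nuclei govern the interpretation. When they are normal, a surplus at 2 h indicates hastened mitotic deprotection. When they carry extra foci, that surplus may be at least partly inherited. A surplus confined to 24 h shows that long arrest remains necessary. Conservation is judged by comparing these complete patterns between species.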